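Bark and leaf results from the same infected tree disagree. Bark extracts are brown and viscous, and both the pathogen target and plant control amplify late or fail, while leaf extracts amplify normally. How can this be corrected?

The bark extracts almost certainly contain PCR inhibitors. Brown color indicates oxidized phenolics, viscosity suggests polysaccharides, and the failed plant control means those results are invalid.

Try the extracts at 1:10 and 1:50 with 0.4 µg/µL BSA in the reaction. A tenfold dilution normally adds about 3.3 cycles, so a smaller shift or an earlier Ct confirms inhibition. If nothing amplifies, spike bark extract into a working leaf reaction. A delay shows inhibition, while no delay points to scarce or degraded bark DNA.

Dilution can lose weak positives, so the lasting fix is cleaner extraction. Scrape off the outer bark and grind only 50 to 100 mg of inner bark, keeping it frozen. Add 1 mL of 2% CTAB buffer containing 1.4 M NaCl, 2% PVP and fresh 1% beta-mercaptoethanol, working in a hood. Incubate at 65 °C for 30 minutes and extract twice with chloroform. Add half a volume of 5 M NaCl before isopropanol precipitation to keep polysaccharides dissolved, then wash twice with 70% ethanol.

For stubborn or irreplaceable extracts, use an inhibitor removal column. Accept a bark negative only once its plant control amplifies normally. Any remaining disagreement may be real, since pathogens are often unevenly distributed within a tree.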